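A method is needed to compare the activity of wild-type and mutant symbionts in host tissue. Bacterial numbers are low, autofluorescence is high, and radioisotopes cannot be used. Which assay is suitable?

I would use RT-qPCR with symbiont-specific hydrolysis probes, assuming activity means general physiological activity. It is sensitive, nonradioactive and unaffected by tissue autofluorescence. Measure precursor 16S rRNA, which tracks ongoing ribosome synthesis better than the long-lived mature form, plus transcripts for the function of interest.

1. Dissect and snap-freeze the colonized tissue, starting with five or six hosts per strain and uninfected controls.
2. Bead-beat, extract RNA and DNA from the same lysate, and treat the RNA with DNase. Add an RNA spike to monitor recovery and inhibition.
3. Reverse transcribe with random or gene-specific primers. Use 70 to 150 bp amplicons, with the precursor assay spanning the junction between leader and mature 16S, and include no-RT controls.
4. Normalize precursor rRNA to a single-copy bacterial gene in the DNA, so poorer colonization isn't mistaken for lower activity. Normalize mRNAs to two or three validated bacterial references. These mRNA ratios show relative abundance, so they can look normal even in quiescent cells.

First check that the assay distinguishes growing from starved cultures mixed with host homogenate. Switch to digital PCR if Cqs approach 35.

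If the strains can be engineered, a luciferase reporter avoids autofluorescence and allows time courses, although it needs oxygen and enough cells. If the mutant survives without growing, an anhydrotetracycline-inducible version tests whether it can still make new protein. Induce separate hosts soon after colonization, to check delivery, and at your sampling time, comparing light per viable cell with wild type and vehicle controls.

For direct metabolic measurements in single cells, stable carbon or nitrogen isotope labeling with NanoSIMS is best, but costs more and requires a specialist facility.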